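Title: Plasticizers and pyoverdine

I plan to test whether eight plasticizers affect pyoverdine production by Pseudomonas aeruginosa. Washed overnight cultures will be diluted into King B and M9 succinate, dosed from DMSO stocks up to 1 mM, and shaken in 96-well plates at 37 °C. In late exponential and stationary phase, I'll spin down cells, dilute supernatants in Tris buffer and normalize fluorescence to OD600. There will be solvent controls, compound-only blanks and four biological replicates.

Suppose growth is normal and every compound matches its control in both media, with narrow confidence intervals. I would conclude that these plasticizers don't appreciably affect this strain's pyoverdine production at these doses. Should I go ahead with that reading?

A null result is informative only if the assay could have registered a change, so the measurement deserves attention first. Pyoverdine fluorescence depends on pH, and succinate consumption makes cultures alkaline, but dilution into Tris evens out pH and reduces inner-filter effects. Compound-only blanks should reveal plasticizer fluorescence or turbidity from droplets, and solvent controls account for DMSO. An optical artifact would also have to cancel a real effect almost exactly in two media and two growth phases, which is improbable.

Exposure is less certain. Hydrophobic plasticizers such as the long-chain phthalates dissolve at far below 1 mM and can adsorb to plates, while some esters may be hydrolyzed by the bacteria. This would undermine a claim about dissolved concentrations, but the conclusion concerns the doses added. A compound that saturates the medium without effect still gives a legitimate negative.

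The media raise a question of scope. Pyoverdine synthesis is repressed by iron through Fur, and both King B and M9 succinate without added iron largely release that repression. That makes them sensible production media, but it is worth asking whether something other than iron could be setting the output. Pyoverdine also depends on oxygenation, and every culture here sits in a microplate well, where shaking does not guarantee good aeration. The two media are thus less independent as tests than they appear. Solvent controls would account for a simple lowering of the baseline, but nothing tests the assumption that cells respond to the compounds in the same way in another vessel.

First principles cannot settle that point. There is some experimental evidence that microplates can conceal sizeable reductions in pyoverdine by plasticizers, even when two media agree and growth is normal, and that these reductions appear in low-fill shaken flasks. How widely this applies is uncertain, and oxygen limitation is a plausible but unproven explanation.

The result should for now be stated only for microplate cultures. Since a flat screen cannot show which compounds might respond, all eight should be retested at 1 mM in 5 mL of M9 succinate in shaken 50 mL flasks, beside matched plates, with separate solvent controls and at least three biological replicates. The broader reading is justified only if the intervals exclude an appreciable change in both formats.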